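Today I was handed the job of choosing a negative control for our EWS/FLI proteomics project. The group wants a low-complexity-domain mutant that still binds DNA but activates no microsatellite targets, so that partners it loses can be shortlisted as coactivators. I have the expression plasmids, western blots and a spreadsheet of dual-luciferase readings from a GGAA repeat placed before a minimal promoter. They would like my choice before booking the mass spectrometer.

The usual move would be to pick the lowest well-expressed mutant in the spreadsheet, but that only shows that the repeat alone is insufficient for it. It could still match wild type on a native promoter and activate some endogenous genes. It might then retain coactivators that we would wrongly dismiss.

So I need every candidate tested side by side on about 1.6 kb of native NR0B1 promoter and on the same repeat in isolation, with repeat-free counterparts. I will include wild type, empty vector and an EWS-domain deletion at comparable expression. For each reporter, I will divide firefly/Renilla by the empty-vector ratio to obtain F, then compute (F_mutant − 1)/(F_wild-type − 1). A candidate qualifies only if it falls within the deletion control's replicate range on both.

The evidence for this mismatch is thin, but a wrong control would compromise the whole shortlist. I will also deplete endogenous EWS/FLI, express my choice, and compare its RNA sequencing profile with wild-type rescue. After that, and a DNA-binding check, we can book the instrument.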